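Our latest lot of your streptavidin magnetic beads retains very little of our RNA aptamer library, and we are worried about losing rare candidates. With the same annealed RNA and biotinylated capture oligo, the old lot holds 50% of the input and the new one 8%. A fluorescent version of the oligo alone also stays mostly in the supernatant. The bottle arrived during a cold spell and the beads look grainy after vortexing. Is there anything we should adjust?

The beads were most likely damaged by freezing in transit, and I would replace the bottle before running any more library. Freezing can cause irreversible clumping and loss of capacity, which fits the grainy appearance. Provided the fluorescent oligo is also biotinylated, its failure to bind points to the beads rather than your RNA or annealing.

To confirm, mix the bottle on a rotator for 30 minutes at room temperature. Wash equal masses of both lots three times in 10 mM Tris pH 7.5, 1 mM EDTA and 1 M NaCl, then incubate for 30 minutes with fluorescent oligo at about half the rated capacity and compare supernatant fluorescence. If the suspension turns smooth and binding matches the old lot, it was only poorly resuspended. Otherwise, the beads are damaged or the lot is faulty. Adding more is a poor workaround, because clumps trap RNA and raise background.

Please send us the lot number, delivery date, a photo and your binding figures with a replacement request. Meanwhile, use the old lot, stored at 2 to 8 °C.

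Keep any supernatants and washes from the new beads, since your rare candidates should still be there. You can ethanol precipitate the RNA, reanneal and capture it on good beads, allowing for the biotinylated oligo carried over. If those fractions are gone, repeat that round from the previous pool.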